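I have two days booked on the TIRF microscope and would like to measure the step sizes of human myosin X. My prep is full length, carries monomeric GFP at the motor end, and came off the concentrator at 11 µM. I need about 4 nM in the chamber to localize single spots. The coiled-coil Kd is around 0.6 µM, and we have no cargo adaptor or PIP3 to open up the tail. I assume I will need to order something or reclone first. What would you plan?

Make the dilution to 4 nM at the microscope, with the chamber ready, and load it straight away. Keep everything else at 11 µM and return to that tube for each new chamber. Handled this way, your present prep should give usable runs with nothing added.

About 85% of the chains in your tube are in dimers. At 4 nM that will eventually fall to around 1%, which makes the experiment look hopeless on paper. However, the excess decays as exp(−k_off·t), and Kd fixes only the ratio of the off-rate to the on-rate. Borrowing a textbook on-rate could give a lifetime that is wrong by orders of magnitude. You also do not need to open every tail, because you will analyze only the molecules that move.

Your tag is already suitable, being monomeric and distant from the tail. On the first day, prepare blocked chambers with single filaments or fascin bundles, and set the focus before touching the motor. Work at 30 °C in 50 mM KCl and 1 mM ATP, filming for a few minutes at 5–10 frames per second to capture runs of about three seconds.

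Note the time of each dilution. Visit unbleached fields at intervals and score runs per length of actin per minute, which tells you when to replace a chamber. Set one dilution aside and load it later. If it gives fewer runs, that supports survival of dimers from the stock. This explanation is likely but not established, as their abundance and lifetime have not been measured.

On the second day, drop ATP to about 2 µM so that steps are resolvable, and collect within the window you found.

Reclone only if you still need a permanent dimer. In that case, join the complete antiparallel coiled-coil to a leucine zipper through about twenty flexible residues, and confirm native speed and steps on both tracks.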